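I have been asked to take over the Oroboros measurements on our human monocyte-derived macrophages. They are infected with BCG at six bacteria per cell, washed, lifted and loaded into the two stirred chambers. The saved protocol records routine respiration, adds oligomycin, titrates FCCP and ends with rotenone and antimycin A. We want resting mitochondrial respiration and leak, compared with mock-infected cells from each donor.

Both quantities depend on the residual oxygen flux I subtract, so that residual must represent the cells before uncoupling. With this bacterial load, FCCP and then the inhibitors can drive non-mitochondrial consumption upward, sometimes beyond routine respiration. I would subtract too much and might get negative answers. The response belongs to the cells, so changing instruments offers no protection.

I will therefore divide each suspension between the chambers. One follows the saved protocol, while the other gets solvent whenever the first gets FCCP. Mock-infected cells need their own paired runs, since infection alone can raise the residual.

Working per million cells, I will call the lowest stable flux after the inhibitors in the solvent chamber R. Resting mitochondrial respiration is routine flux minus R, and leak is oligomycin flux minus R.

The evidence for this effect is limited, so I will overlay the paired traces. They should match until the titration starts. If they also match after the inhibitors, the ordinary subtraction will do for these cells.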